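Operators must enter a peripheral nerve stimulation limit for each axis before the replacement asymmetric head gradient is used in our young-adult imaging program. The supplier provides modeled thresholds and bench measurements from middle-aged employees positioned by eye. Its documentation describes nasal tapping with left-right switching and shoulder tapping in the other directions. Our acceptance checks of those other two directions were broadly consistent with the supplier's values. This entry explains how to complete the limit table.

1. Measure left-right thresholds in the scanner. This facial axis can fall far below bench and modeled values while the others roughly agree.
2. Test 20–30 young adults, because older people have higher thresholds, particularly on this axis.
3. Verify the deepest working position on localizers, using the program's RF coil. Each centimeter footward may inflate the result by some 20 mT/m.
4. Retest at 2 and 4 cm outward, since evidence for that figure is limited to one coil.
5. Keep the limit under the deepest position's median, which half of participants would feel.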